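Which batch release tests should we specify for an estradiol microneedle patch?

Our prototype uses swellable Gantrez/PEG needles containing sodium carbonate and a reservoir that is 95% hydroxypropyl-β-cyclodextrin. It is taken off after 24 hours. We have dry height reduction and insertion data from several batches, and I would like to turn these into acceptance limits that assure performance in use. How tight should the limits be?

Dry measurements can look excellent for Gantrez/PEG needles that later shed tips beneath this much cyclodextrin, so tighter limits cannot assure intact removal. The evidence is only qualitative, so verify your pairing first. Leave complete patches in excised skin for 24 hours, alongside controls with glucose replacing cyclodextrin. Examine arrays and unwiped skin under magnification, recording the percentage of needles lacking tips per patch. If losses occur only with cyclodextrin, move to citric-acid-crosslinked PVA/PVP and retest. Derive your release limits from a combination that comes out whole.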